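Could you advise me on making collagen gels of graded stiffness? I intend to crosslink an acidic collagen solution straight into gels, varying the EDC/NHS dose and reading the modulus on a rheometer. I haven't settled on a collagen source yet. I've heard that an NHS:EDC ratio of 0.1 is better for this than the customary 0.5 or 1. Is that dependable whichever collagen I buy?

Use 0.1 as your first choice, and calibrate it on what you buy. With tilapia skin collagen the benefit is clear: the customary ratios yield a more limited, less orderly series, whereas 0.1 spans approximately 150 to 1,500 Pa at 0.3 wt% with 22 to 100 mM EDC. I would be less confident about other species, and even a new lot deserves checking. Run 22, 50 and 100 mM in triplicate. If the spread is too small, revisit ratio and collagen concentration. If the gels are stable and cover your needs, stay with 0.1.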